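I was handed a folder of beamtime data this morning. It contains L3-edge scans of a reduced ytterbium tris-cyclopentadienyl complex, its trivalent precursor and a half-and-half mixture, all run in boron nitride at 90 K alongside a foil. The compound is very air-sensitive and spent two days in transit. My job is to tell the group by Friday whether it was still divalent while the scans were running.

I should simply compare the positions of the white lines, the main absorption peaks, and look for a trivalent peak 7–8 eV above the divalent one.

Would anything make that misleading? It fails when reduction puts the electron into 5d, as happens for holmium or erbium with these ligands. Their peaks move by an electronvolt or less, and I would need the second derivative to see whether the precursor's rising-edge shoulder had gone. But my metal is ytterbium. Its extra electron completes the 4f shell, giving 4f¹⁴5d⁰, so the two oxidation states are well separated. Yb(II) also keeps the shoulder, so finding one would be no evidence of damage.

I will align the scans to the foil, normalize them alike and take the Yb(III) position from the precursor. The mixture should show both peaks. If the product's white line sits 7–8 eV below the precursor's, with little sign of the upper peak, I will report it as predominantly divalent. Before averaging, I will overlay the first and last scans to see whether the upper peak grew.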